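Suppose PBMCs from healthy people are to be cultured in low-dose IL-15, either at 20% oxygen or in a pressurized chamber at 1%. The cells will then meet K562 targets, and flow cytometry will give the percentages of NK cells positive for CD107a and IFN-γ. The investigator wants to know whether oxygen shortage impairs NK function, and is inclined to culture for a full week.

Question 1: What would a week of culture show?

Answer: CD107a would be equal between the arms and IFN-γ would be higher in hypoxia, because the early suppression of both has gone by then.

Question 2: Would equal CD107a prove that killing is intact?

Answer: No. Enriched NK cells remain poor killers on day 7 of hypoxia while degranulating normally.

Question 3: How should the investigator proceed?

Answer: Challenge the PBMCs with K562 on day 3, when both responses are depressed, and base any statement about killing on a direct measurement of target death.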